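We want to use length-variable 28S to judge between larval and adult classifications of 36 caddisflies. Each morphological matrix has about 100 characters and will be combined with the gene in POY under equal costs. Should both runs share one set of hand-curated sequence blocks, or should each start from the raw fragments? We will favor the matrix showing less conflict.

You are using the gene as a yardstick, and a yardstick refitted to each candidate can flatter them all. From raw fragments, POY can shift nucleotides toward the larval tree in one run and the adult tree in the other. Both conflicts would be understated, and the winner might simply be easier to accommodate.

Use shared blocks, with homology established from secondary structure. Load confidently aligned regions as prealigned, counting gaps as a fifth state. Leave only ambiguous regions free, in separate fragments, and never pool non-homologous helices. Give each matrix weight one. Because the free regions can still respond to morphology, check that your preferred classification also agrees better with the tree from the fixed sites alone.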